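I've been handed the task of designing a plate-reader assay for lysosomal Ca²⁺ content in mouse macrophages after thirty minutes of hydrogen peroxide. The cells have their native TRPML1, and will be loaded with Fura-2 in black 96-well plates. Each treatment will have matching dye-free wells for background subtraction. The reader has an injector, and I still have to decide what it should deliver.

Stress can change autofluorescence, but the treated dye-free wells will account for that. My real difficulty is that the pretreatment could alter a release pathway as well as the pool behind it. A pathway left partly open tends to deplete its pool, yet may answer a stimulus so much more vigorously that the signal grows. Using it to measure the pool can then get the sign wrong.

Peroxide is an oxidant, and oxidants activate TRPML1. If I simply injected ML-SA1, I might score leaking lysosomes as normal or overfilled. That is only a suspicion for these macrophages, since I don't know how their sensitization and depletion will balance.

In cells overexpressing TRPML1, sustained mitochondrial oxidant stress reduces the GPN response while increasing the ML-SA1 peak, probably because the gating change outweighs the loss of Ca²⁺. I'll check for that pattern in a pilot plate. Separate wells will get GPN or a submaximal dose of ML-SA1, in Ca²⁺-free solution with 1 mM EGTA, and I'll divide each baseline-subtracted peak by its vehicle counterpart. GPN acts independently of TRPML1, so it will be my rough index of content, although ER Ca²⁺ can contribute. If both ratios fall, depletion is likely and sensitization remains possible. If GPN falls while ML-SA1 rises, I'll suspect tonic channel activity and seek confirmation by whole-endolysosome patch clamp.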